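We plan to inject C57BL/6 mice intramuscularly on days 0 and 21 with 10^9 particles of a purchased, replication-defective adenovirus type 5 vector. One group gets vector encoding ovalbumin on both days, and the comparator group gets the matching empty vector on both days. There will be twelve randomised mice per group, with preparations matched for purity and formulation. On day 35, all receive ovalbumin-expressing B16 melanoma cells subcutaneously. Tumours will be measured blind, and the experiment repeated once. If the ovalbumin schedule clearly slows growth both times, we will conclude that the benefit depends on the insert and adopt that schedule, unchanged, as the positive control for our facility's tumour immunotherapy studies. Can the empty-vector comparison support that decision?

The first thing to consider is the repeated use of adenovirus type 5. The day 0 injection is likely to raise neutralising antibodies against the capsid, which may reduce transduction on day 21 and blunt the boost, although results differ between labs, and antibody responses to the encoded antigen occasionally rise instead. That would matter if you wanted to claim that the second dose helps or that the schedule is optimal. But you are testing the two-dose schedule as a whole and adopting it unchanged, so any blunting is already included in the result on which you will decide.

Next, the vector could affect tumour growth through innate stimulation, regardless of what it encodes. Your comparator receives the same backbone at the same particle dose on the same days, with matched purity and formulation, so that stimulation is shared. Equal particle numbers need not mean exactly equal infectivity, but a modest mismatch is a poor explanation for clear protection against a tumour implanted in a different tissue two weeks after the last dose of a non-replicating vector.

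The empty vector does not control for expressing a foreign protein as such, so it cannot by itself prove that protection comes from ovalbumin-specific recognition. Your conclusion, though, is only that the benefit depends on the insert, and the insert is what differs between the groups. An irrelevant-antigen vector or a parental B16 challenge would address a mechanistic question that your decision does not require you to answer.

Then there is the tumour itself. Ovalbumin-expressing B16 can provoke some immunity unaided, but that applies to both groups. It can also lose antigen expression, which would tend to shrink the benefit and cause the schedule to fail your test, rather than pass it falsely. Variable growth could produce a chance difference, but twelve randomised mice per group, blind measurement and the requirement for a clear effect twice make that unlikely. The repeat also tests the property you most need from a positive control, which is that it works again in your hands.

Yes, the empty-vector comparison can support your decision, so go ahead as planned. If growth is clearly slowed both times, you can attribute the benefit to the insert and adopt the schedule as your positive control in this model.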